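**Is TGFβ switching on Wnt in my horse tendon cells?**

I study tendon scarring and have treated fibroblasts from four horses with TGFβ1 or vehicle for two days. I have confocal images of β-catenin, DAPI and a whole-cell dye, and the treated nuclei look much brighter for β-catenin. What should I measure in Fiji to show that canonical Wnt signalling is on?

**Best answer**

Most people would compare nuclear brightness, but TGFβ can raise β-catenin throughout a fibroblast without turning on Wnt transcription. Even the dephosphorylated "active" form can rise. You need to know whether the nucleus gained relative to the cytoplasm.

Outline nuclei on DAPI and cells on the dye, then subtract the nucleus from each cell to get its cytoplasm. Using backgrounds from secondary-only cells, calculate for every cell:

(nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background)

Summarise by horse, pair treated with vehicle, and show both intensities alongside. A rise in both nuclear signal and ratio supports activation. Brighter cells with a flat or lower ratio show accumulation without nuclear enrichment.

Real activation stabilises cytoplasmic protein too, so run APC knockdown against non-targeting siRNA to see how far your ratio can move. If the cells spread differently, repeat the measurement with a perinuclear ring.

Labs report mixed results, and the evidence is mainly from one human line, so check your horse cells by AXIN2 qPCR in matched serum.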